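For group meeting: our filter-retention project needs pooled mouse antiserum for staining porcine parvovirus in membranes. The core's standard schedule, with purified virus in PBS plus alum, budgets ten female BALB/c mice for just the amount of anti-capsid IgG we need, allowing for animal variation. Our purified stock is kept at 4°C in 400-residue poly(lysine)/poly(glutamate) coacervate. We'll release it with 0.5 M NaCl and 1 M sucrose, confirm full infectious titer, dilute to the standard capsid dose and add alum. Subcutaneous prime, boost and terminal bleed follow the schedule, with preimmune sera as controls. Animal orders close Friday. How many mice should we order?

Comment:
Ten mice is the right number if our injection behaves like the core's. Their budget already allows for animal variation, so that alone justifies no extras, but it leaves no room for a weaker response across the whole group. Capsid damage during storage seems unlikely to cause one, since full infectious titer is good evidence of intact particles. The salt and sucrose also worry us little once diluted to an injectable strength.

The polymers are another matter. Releasing the virus loosens the coacervate but removes neither polylysine nor polyglutamate, and the core's virus in PBS contains neither. Salt works by screening their charges, so when we dilute towards physiological strength, chains 400 residues long can associate again and may recapture capsids. The titer would not warn us, because that assay uses far greater dilutions in culture medium and never includes alum.

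Would that change the antibody yield? Polyglutamate could compete with capsids for aluminium hydroxide, while polylysine could coat the virus and mask its surface. Alternatively, a polycation or a slow-release depot could strengthen the response. We cannot predict the direction, let alone calculate a larger or smaller order from it. Antibodies against the polymer complex might also add staining background, which preimmune sera would not reveal. Extra animals would all receive the same uncertain formulation, so the sensible place to act is the antigen preparation.

Fortunately, the capsid weighs several megadaltons and the chains only tens of kilodaltons. Ordinary dialysis would retain both and encourage the coacervate to reform, but pelleting the virus through a denser cushion while keeping the salt high should leave the dissociated polymers behind.

We will order ten mice on Friday. Before priming, we will separate the virus from the polymers in high salt and resuspend it in PBS, then measure the recovered capsid to set the dose before adding alum. With the inoculum restored to what the schedule assumes, we have good reason to expect enough serum.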